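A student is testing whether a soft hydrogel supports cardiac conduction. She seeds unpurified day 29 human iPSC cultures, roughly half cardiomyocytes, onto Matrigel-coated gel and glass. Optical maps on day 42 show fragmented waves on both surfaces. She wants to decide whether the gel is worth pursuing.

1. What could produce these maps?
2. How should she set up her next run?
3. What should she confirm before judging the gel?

1. Fragmented waves can arise because unpurified cardiomyocytes dissociated after about day 20 tend to reconnect poorly. Her maps may therefore say little about the gel.

2. She should seed both surfaces on the same day within days 12-18, then let the cells age in place for at least 10 days. She can still map on day 42.

3. Her glass controls should carry unbroken waves and follow every stimulus at 60 and 100 bpm. Because evidence for the cutoff is limited, she should also compare seeding on days 14, 18 and 24, mapping at one age.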